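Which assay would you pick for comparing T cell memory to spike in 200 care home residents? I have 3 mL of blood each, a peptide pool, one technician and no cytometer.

I'd use an overnight whole blood stimulation with your peptide pool, followed by an IFN-gamma ELISA. It needs no cell isolation, fits easily within 3 mL, and lets your technician freeze plasma and assay it in batches.

- Collect into lithium heparin, keep at room temperature, and stimulate within about six hours. Avoid EDTA, which blocks activation.
- Set up 0.5 mL of undiluted blood per tube: a DMSO-matched negative, duplicate spike tubes at 1 to 2 µg/mL per peptide, and PHA at 5 to 10 µg/mL. Keep DMSO at or below about 0.2%.
- Incubate for 20 to 24 hours at 37°C, spin, and freeze two plasma aliquots at minus 80°C.
- Choose an ELISA validated for plasma that reads down to a few pg/mL, as frail older people often respond weakly. Mix comparison groups across plates and put the same control plasma on each.
- Compare background-subtracted concentrations as continuous values, and flag samples with both low PHA and low spike responses as indeterminate.

Pilot it on about ten people, including residents, to check the dose and plasma dilution. After that, 15 to 20 residents a day is manageable, particularly if you prepare frozen single-use stimulant aliquots from one lot. Check that your pool consists of overlapping peptides, typically 15-mers, spanning the whole of spike.

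Record vaccination and infection dates, immunosuppressants and time to stimulation, since each can distort a comparison. Get a lymphocyte count from routine bloods if you can, because the readout reflects cell numbers as well as function.

If IFN-gamma is low in the pilot, measure IL-2 in the spare plasma, as it often picks up spike memory well. ELISpot is better if you need responding cell frequencies, but 3 mL gives few PBMC and the workload is heavy, so I'd reserve it for a subset. Commercial spike stimulation tubes are worth the extra cost if blood needs to start incubating at the homes.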